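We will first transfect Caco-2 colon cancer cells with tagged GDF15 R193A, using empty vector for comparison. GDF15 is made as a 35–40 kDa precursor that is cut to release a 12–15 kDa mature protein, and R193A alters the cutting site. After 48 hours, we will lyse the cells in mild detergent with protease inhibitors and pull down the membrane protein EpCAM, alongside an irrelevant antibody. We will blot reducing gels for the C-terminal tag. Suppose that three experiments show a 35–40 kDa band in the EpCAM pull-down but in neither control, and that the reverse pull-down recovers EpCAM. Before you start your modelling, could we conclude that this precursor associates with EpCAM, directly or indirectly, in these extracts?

The first thing I want to settle is the identity of the band. EpCAM itself runs near 35–40 kDa, so could the tag antibody be detecting the concentrated bait? If so, the EpCAM pull-down from empty-vector cells would show the same band, because Caco-2 cells make their own EpCAM. It does not. That control also excludes fragments of the precipitating antibody, whose reduced chains run near 50 and 25 kDa anyway.

Could it be mature GDF15 instead? The C-terminal tag would mark both forms, but reduction separates the disulfide-linked mature dimer into 12–15 kDa chains, plus the tag. A tagged band at 35–40 kDa therefore fits the precursor. Does it matter whether R193A blocks cutting completely? No, because the gel distinguishes the forms by size, and protease inhibitors limit further cutting after lysis.

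Might an overexpressed precursor simply stick to beads or antibody? Then it should also appear with the irrelevant antibody, and it does not. Direct recognition of GDF15 by the EpCAM antibody would not explain why the reverse pull-down recovers EpCAM. Seeing the result three times also makes a chance washing failure unlikely.

What about association that forms after lysis, or through a third component? Mild detergent preserves larger complexes and lets proteins from different compartments meet, while overexpression favours weak binding. Those possibilities would matter for a claim of direct contact, or of binding by normal GDF15 in living cells. But the proposed statement concerns this mutant precursor in these extracts and explicitly allows indirect association, so it would hold in either case.

Yes, with those results you could conclude that the tagged GDF15 R193A precursor associates with EpCAM, directly or indirectly, in these Caco-2 extracts. I am confident in that reading, since the controls and reciprocal recovery support exactly what it says. The experiments can go ahead as planned, and the modelling can start from that conclusion.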